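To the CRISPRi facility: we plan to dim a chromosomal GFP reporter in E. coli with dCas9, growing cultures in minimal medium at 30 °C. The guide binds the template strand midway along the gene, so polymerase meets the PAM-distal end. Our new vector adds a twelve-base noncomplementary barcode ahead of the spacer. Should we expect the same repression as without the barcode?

Possibly less. You are adding an unattached stretch at the edge where a duplex must resist being opened, and a frayed edge probably opens more readily. Here polymerase would shed the barcoded guide more often, leaving brighter cells, and you might conclude that the vector makes too little RNA.

With purified E. coli polymerase, an unpaired 5′ extension does weaken this block, even when the target starts fully occupied. The extensions that strengthen it span the bubble and pair with the displaced DNA strand. Evidence for the tail effect is thin, and cells may behave differently or trim the barcode, so we can't give you a figure. Compare barcoded and barcode-free guides in the same vector, checking RNA abundance and 5′ ends alongside fluorescence. If the barcode costs repression, move it to an untranscribed part of the plasmid.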